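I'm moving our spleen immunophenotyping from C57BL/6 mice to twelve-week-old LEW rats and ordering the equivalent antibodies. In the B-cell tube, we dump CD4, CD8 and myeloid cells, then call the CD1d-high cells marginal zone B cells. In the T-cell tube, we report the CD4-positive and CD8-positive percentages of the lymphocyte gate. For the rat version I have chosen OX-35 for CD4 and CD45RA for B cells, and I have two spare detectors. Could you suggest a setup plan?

Both tubes need a change, for the same reason. Marginal zone B cells lack CD4 in your mice, but most carry it in LEW rats, and nearly half match CD4 T cells in brightness. Your dump would throw away around half of them or more and leave you analyzing the dimmer ones. Your second tube would count CD4-bearing B cells as T cells.

1. Order HIS57, an antibody to TCR or CD3, CD11b/c and an isotype control for OX-35.
2. Define marginal zone cells as CD45RA-positive and HIS57-positive. An IgM-high, IgD-low gate also works. Don't rely on high CD1d alone, because macrophages and dendritic cells are equally bright.
3. Run a pilot on unseparated splenocytes with CD4, CD45RA, HIS57 and TCR in separate colors. Gate live single cells so that B cells stuck to T cells don't confuse the picture.
4. Overlay CD4 on the marginal zone cells with the isotype control and the T cells. Expect most to be positive. If they stain, or you have to skip the pilot, keep CD4 out of the dump. Only if they are negative with OX-35 while the T cells stain is the old exclusion probably safe for your material.
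5. For the B-cell tube, first try a dump made of CD3 or TCR plus CD11b/c.
6. Test that dump by counting marginal zone and follicular cells with and without the exclusion applied. For each subset, divide the number retained by the starting number. A much smaller fraction for marginal zone cells shows selective loss, however clean the B-cell gate looks.
7. In the T-cell tube, gate CD3-positive or TCR-positive cells first, and only then divide them by CD4 and CD8. You can still express the results as percentages of lymphocytes.

Once both B-cell subsets pass through the new dump about equally well, save these gates as your rat template.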